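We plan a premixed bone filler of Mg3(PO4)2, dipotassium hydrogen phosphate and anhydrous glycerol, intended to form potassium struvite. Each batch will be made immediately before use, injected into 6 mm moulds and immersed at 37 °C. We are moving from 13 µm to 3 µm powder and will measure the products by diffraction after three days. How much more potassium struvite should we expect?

Premature reaction during storage is the familiar concern with premixed pastes, but yours will be used fresh.

I would question the assumption that more of a helpful treatment must bring more product. Often output crests and declines as some interfering process grows. Biochemists see this when extra bait protein on DNA beads pulls down less of its partner, perhaps because bait that comes loose competes for it.

For you, the treatment is grinding, and the interference could be with water supply. Potassium struvite needs six crystal waters, all arriving from outside, and a monohydrate also exists. You might get less of your target and wrongly blame the potassium salt.

In the ammonium version of your paste, finer Mg3(PO4)2 fails to raise conversion and nearly wipes out struvite in favour of the monohydrate, dittmarite. Fines probably slow water entry, and small moulds are no protection. I can only suspect the same with potassium. Keep 13 µm as your starting point, and for easier injection try three parts coarse to one part fine. Run both beside the all-fine paste at equal salt content and powder-to-liquid ratio, and quantify each hydrate and the residual powder after three and seven days before switching.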